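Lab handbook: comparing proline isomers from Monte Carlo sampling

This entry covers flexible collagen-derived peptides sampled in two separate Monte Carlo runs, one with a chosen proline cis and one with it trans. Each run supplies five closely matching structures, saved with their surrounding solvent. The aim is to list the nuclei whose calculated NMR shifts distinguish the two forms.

Five structures per isomer means only five water arrangements, whether they come from Monte Carlo or dynamics. That is too few to average, and the scatter can swamp the isomer difference.

1. Relax each structure with PM7 in its frozen water shell, which holds the shape.
2. Delete every water. This matters most, because a shared solvent offset cancels between isomers while scatter remains.
3. Try UCBShift-X or SPARTA+ first, because cheap predictors can discriminate as well as DFT.
4. Compute GIAO shifts in COSMO (ε = 78.4), which treats solvent consistently. Accept low amide proton values, but distrust amides whose hydrogen bond partner changes, since their errors may not cancel.
5. Divide each nucleus's absolute mean difference by √[(s_cis² + s_trans²)/2], where s is the standard deviation. Keep scores above 3.29, which implies under about 10% overlap. Score everything, because atom type will not identify the winners.
6. Recalculate a few residues with waters and compare spreads, because experience elsewhere is mixed and your peptide may behave differently.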